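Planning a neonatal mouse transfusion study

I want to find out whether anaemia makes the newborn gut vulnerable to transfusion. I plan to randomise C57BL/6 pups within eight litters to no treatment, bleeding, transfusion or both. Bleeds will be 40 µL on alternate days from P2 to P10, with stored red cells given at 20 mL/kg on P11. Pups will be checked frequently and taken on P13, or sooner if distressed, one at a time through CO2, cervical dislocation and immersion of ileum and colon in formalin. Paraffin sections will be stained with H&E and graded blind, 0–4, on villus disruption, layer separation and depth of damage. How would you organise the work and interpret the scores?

From the gut's point of view, the vulnerable interval runs from loss of circulation to the arrival of formalin. Warm, enzyme-rich mucosa starts lifting at the villus tips, which could mimic your lower grades. However, each pup's gut stays perfused until its turn. It then experiences a few minutes of CO2 and dissection before fixative begins crossing a very thin wall. Young pups tolerate CO2 longer than adults, but dislocation once they are unresponsive limits that wait. Convincing deep damage would take far longer, and autolysis cannot recruit inflammatory cells. It is therefore unlikely to create a group difference, except in pups found dead.

The pup's harder experience comes at P2, when 40 µL is roughly a quarter to a third of its blood volume. That is a substantial bleed, so agree fluid replacement and weight limits with your vet. The burden falls as it grows, and your bleeding-only group will reveal any lasting injury from the bleeds themselves.

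I would go ahead, recording weights and confirming anaemia by haematocrit before transfusion. Keep waiting pups warm with the dam, mix the groups in the killing order, and get each gut into ample formalin within about five minutes of death, before starting the next. Include pups euthanised early, noting their timing, and report those found dead as deaths, with their histology kept separate. Compare grades allowing for litter, asking whether transfusion increases injury more in bled than in unbled pups. Occasional tip lifting across all groups is handling background. Deeper injury concentrated in the combined group, beyond the separate effects of bleeding and transfusion, would support the conclusion that anaemia from blood loss makes the gut vulnerable to transfusion.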